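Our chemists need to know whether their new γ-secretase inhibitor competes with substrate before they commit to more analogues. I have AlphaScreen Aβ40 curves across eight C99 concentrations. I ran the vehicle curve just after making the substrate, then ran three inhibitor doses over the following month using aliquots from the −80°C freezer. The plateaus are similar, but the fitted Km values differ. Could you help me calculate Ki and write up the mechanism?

Hold off on Ki, because inhibitor dose and substrate age changed together. Stored C99, particularly beyond a week, can preserve the plateau while disturbing the low-substrate readings that determine Km. That could imitate or conceal competition. Bead bridging by aggregated Aβ is the likely cause, and synthetic standards would miss it. The evidence is limited to one laboratory and offers no correction factor.

First, make fresh C99 and launch the vehicle and all inhibitor curves side by side as soon as it is neutralized and quantified.

Second, read promptly and validate the actual reactions. Serially dilute those with little substrate or much inhibitor, where product is scarcest, using standards with matching C99. Measured Aβ multiplied by fold dilution must remain level within replicate error. If you find no such range, repeat the preparation.

Third, fit the validated curves to v = Vmax[S]/(Km + [S]). If Vmax holds and apparent Km rises linearly with free inhibitor, estimate Ki from Km(inhibited) = Km(vehicle) × (1 + [I]/Ki). Only then tell the chemists that the kinetics are consistent with competition.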